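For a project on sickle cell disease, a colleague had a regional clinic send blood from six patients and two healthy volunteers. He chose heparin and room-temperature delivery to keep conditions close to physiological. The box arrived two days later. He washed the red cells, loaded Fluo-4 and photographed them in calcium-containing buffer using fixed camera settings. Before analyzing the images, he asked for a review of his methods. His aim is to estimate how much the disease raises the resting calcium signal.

The collection should be repeated with citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at 4°C. A sealed tube of warm blood does not stay physiological. Glucose and ATP fall, the plasma turns acidic, and the cells swell and leak calcium. His images may therefore reflect both disease and storage injury. The volunteers cannot fully correct for this, because patient cells may deteriorate faster.

His reluctance to chill or chelate is understandable, but what counts is the state of the cells when they enter the assay buffer. Chelating anticoagulants hardly alter the fresh baseline. Either cold or CPDA can maintain it in healthy blood for roughly three days, and combining them gives some cover if the box warms up. Evidence for this is slim and reports from different laboratories conflict, so the repeat should start with his own check.

1. He should measure local patient and healthy blood in CPDA immediately, then at 24, 48 and 72 hours of refrigeration with intermittent agitation. Each reading is divided by the same donor's initial value. A delay is acceptable only if its drift is small relative to the disease effect.
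2. The clinic should fill CPDA tubes to the nominal volume and never substitute plain citrate, which contains neither glucose nor adenine.
3. Staff should refrigerate the blood at once and dispatch it cold, insulated from direct contact with the packs. Healthy blood should again accompany every delivery.
4. He should wash and load with both glucose and calcium, follow any transient overload until it levels off, and use that waiting time throughout.
5. He should determine percent hemolysis from 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin, because the most abnormal cells may disappear before imaging.

The final difference should be stated in relative fluorescence. If sickle cells prove unstable even with this handling, he should invite the patients to the laboratory.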